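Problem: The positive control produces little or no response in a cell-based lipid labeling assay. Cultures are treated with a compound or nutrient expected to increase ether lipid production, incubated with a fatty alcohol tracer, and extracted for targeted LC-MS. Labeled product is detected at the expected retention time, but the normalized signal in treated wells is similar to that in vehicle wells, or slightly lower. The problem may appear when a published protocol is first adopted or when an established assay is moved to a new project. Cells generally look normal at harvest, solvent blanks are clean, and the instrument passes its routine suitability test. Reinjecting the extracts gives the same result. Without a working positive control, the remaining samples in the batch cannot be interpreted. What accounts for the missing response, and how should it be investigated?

The likeliest explanation is that the control increases ether lipid production in a way the assay cannot see. Fatty alcohol tracers enter downstream of FAR1, the usual rate-limiting step, so stimulating alcohol production can dilute the label. Alkylglycerols bypass the labeling step entirely.

Alternatively, the extra product may fall outside the targeted panel. Fatty acid supplements can change acyl partners or redirect label into neutral ether lipids. Labeling may also have plateaued, or the treatment may be inactive in these cells or this medium.

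If the control is palmitate, head group matters. In HeLa cells lacking peroxisomal beta-oxidation, it restores ether PE labeling while ether PC stays flat. In wild-type HeLa it lowers ether PC labeling markedly and PE slightly, making it a poor positive control there. Other cells may differ, so check both classes.

First, compare raw labeled and unlabeled peak areas, then normalize to internal standard and protein. Rising unlabeled product with flat labeling suggests dilution or bypass. Next, reanalyze the extracts for additional ether PC and PE species and alkyldiacylglycerols, keeping classes separate. With heptadecanol, judge palmitate rescue by PE(O-39:7) minus its no-tracer background. If the response appears there, expand the panel.

If neither check explains it, test 5 and 20 µM tracer for 2, 6 and 24 hours, with serum and BSA matched. A response confined to early samples calls for a shorter pulse, while one restored by more tracer suggests competition. Otherwise, titrate fresh compound in the published medium.

The fallback is to validate the assay with AGPS or GNPAT depletion, which should suppress labeling, and then repeat the batch with that control.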